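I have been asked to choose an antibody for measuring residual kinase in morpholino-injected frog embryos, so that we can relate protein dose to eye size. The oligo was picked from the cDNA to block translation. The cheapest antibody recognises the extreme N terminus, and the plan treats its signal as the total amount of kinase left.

That plan assumes the message is unchanged. An oligo inside an internal exon can cause skipping even at the start codon, possibly yielding a shortened protein this antibody misses. One spanning an exon–exon junction can cause intron retention with only about 12 consecutive bases paired, though the evidence is sparse. Before ordering, I will map the target genomically and run RT-PCR from flanking exons at our working dose, with DNase, no-reverse-transcriptase and control-injected samples. Sequencing any shorter or longer products will show which epitopes could remain.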